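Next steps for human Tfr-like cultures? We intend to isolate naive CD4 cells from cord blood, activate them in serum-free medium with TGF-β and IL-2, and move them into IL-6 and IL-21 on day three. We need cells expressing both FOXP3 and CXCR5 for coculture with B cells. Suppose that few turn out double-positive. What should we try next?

Best answer. Your scheme borrows from the recipes for two different cell types to get a cell with features of both. Such recipes often work partly by shutting down alternative fates, so combining them can cancel the overlap, and raising the doses can make matters worse.

In mouse cultures, added IL-2 holds CXCR5 down, and IL-6 with IL-21 then strips away induced FoxP3. I would suspect the same conflict in yours, although human cells may differ. You could end up rejecting cord blood as a source when the additions were at fault.

Try subtracting. Naive mouse cells reach about 40% or more double-positives with TGF-β as their only added cytokine. Give it at activation, titrating around 5 ng/mL, with anti-IFN-γ and anti-IL-4 at 10 µg/mL each. Leave the cells' own IL-2 alone, neither supplementing nor blocking it. Run this beside your original scheme with the same donor, staining on day 3.5 and again later. If the conflict applies, the simpler wells should hold more double-positives. Test their suppression too, since activated human T cells can express FOXP3 without being regulatory.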